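When you use optogenetics to test whether a neuron contributes to a behavior, the highest light dose is not always the most sensitive test. In Drosophila mushroom body output neurons, silencing with GtACR1 or activating with Chrimson sometimes changes odor-shock reversal learning at a low dose, with no detectable effect at the highest. Testing only the highest would miss the neuron's contribution. Dim light is no safe default either, because an activation effect sometimes shows only at the highest dose.

Dose also affects apparent valence. In light preference assays, activating the same neurons has opposite effects in dim and bright light, relative to controls. Avoidance turns to attraction, or the reverse, depending on the cell type.

The cause is unknown. Opsin and membrane biophysics, network feedback, and behavioral effects of light itself are possible explanations. For learning, it isn't established that the effect truly shrinks at high doses: sampling noise around a modest, steady effect could also make only some doses significant.

Whatever the cause, test several doses, including low ones, for each driver and opsin. This takes more animals, but finds effects that a single dose misses. Three doses are workable for learning, and 1, 5, 10, 20 and 50% of maximum intensity is a workable starting series for light preference. Percentages don't transfer between chambers with different diffusers, so record irradiance at the animal, pulse pattern and duration.

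Check locomotion, because activation at the top of that series sometimes impairs movement and invalidates choice scores. Run genetic controls at every dose, since control flies themselves avoid very dim red light and approach brighter light.

Before claiming that doses differ, test the genotype-by-dose interaction, since significance at only one dose doesn't show this. Confirm an isolated effect in fresh animals.

These patterns rest on just two cell types, MBON-γ2α′1 and MBON-β′2mp, and the sign change is established only for activation in light preference. Full-intensity pulsed green light does give silencing phenotypes in some other mushroom body neurons, but success at one setting doesn't show that dose is unimportant. Whether other neurons, opsins or species share the problem is open, so check dose there as well.

Before accepting a null or assigning a valence, run the dose series and report all of it. If you tested one dose, limit your conclusion to that dose. If every dose is null, verify that the opsin works before calling the neuron dispensable.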